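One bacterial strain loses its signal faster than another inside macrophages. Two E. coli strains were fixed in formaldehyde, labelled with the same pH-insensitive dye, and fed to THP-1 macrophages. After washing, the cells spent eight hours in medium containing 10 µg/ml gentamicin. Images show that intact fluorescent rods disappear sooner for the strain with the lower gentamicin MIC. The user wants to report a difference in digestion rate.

Gentamicin is a concern when the readout depends on live bacteria. Macrophages take it up over hours, so even a low dose can selectively reduce the more sensitive strain. Such experiments need a brief kill, thorough washing, antibiotic-free incubation and supernatant plating. These bacteria were fixed before feeding, so the drug has nothing to kill and their MICs are irrelevant. Keep the medium as it is. For each strain, divide intact rods per cell at eight hours by the starting value, and compare digestion across independent experiments.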